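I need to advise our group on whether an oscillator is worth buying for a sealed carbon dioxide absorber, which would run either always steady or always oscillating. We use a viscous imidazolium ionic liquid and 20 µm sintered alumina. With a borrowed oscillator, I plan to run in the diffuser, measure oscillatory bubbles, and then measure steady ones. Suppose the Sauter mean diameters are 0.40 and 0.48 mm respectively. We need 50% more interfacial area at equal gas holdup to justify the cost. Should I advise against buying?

Your steady diameter would come from a diffuser that has already been oscillated, whereas an absorber without the purchase would never see a pulse. With these materials, earlier oscillation can lower the steady mean diameter by about a third.

That could reverse your decision. Area per unit dispersion volume is a = 6ε/d, where ε is gas holdup and d is the Sauter mean. At equal holdup, your figures give a gain of 0.48/0.40 − 1 = 20%. If the untouched steady value were 0.72 mm, the gain would be 80%. That is only an illustration, so you need to measure the real value.

Begin with a clean, completely dry system and fresh liquid. Keep the oscillator isolated, run steady gas until size stabilizes, and record. Then oscillate at the same outlet flow and record again. List any later steady result separately with its elapsed time, because no waiting period is known to restore the baseline reliably.

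Recommend buying if the initial steady diameter is at least 1.5 times the oscillatory one, allowing for measurement uncertainty.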